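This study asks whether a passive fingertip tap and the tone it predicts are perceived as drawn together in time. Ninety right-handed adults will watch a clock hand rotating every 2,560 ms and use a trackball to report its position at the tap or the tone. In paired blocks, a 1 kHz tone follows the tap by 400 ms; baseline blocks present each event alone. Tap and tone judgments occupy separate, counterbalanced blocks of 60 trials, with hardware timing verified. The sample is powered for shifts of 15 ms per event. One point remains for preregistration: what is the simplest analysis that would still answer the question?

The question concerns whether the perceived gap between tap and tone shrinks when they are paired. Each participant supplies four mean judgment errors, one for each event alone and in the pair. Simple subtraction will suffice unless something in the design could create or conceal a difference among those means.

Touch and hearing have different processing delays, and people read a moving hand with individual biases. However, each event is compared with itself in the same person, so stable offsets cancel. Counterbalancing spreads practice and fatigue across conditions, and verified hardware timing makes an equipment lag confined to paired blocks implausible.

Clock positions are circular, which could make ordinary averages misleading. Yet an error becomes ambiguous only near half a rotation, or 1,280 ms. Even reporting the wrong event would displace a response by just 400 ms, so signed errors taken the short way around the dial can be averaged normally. But what would such mistakes do to the averages? They always point toward the other event and cannot occur when an event is presented alone, so baseline subtraction leaves them intact. The shift is roughly the mistake rate times 400 ms, meaning that a rate just under 4% supplies the whole 15 ms per event with perception unchanged. Ninety participants could make that artifact statistically reliable.

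The simplest adequate analysis must therefore use individual trials, including those near the other event. For each participant, baseline distributions will anchor three models compared by AIC: no change, a mixture with occasional wrong-event reports, and causal inference in which the perceived times attract. Group results will be given with and without participants favouring the mixture, and a perceptual claim will require the attraction model to outperform both alternatives.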